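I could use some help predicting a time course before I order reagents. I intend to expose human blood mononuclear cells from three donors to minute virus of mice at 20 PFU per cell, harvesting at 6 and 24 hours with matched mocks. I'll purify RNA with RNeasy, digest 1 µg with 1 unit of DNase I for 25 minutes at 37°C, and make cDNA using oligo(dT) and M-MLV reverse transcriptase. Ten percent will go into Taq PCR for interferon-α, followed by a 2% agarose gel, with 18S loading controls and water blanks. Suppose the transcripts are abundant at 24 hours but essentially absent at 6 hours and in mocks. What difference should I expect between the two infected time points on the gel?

My first thought is that ordinary RT-PCR often relies on introns to distinguish cDNA from genomic DNA. Interferon-α genes have none, so any surviving DNA gives a product of the same size, and consensus primers may recognise a dozen or so related genes. Water blanks would not reveal this, so I need to ask how much DNA is likely to reach the tube.

Each PCR receives the equivalent of 100 ng of RNA. If the column leaves a few percent DNA by mass, that is roughly several hundred cells' worth. One unit of DNase per microgram for 25 minutes is a normal, effective digestion, and removing about 99% would leave a few genomes, or perhaps tens to a hundred or so targets. An abundant transcript should supply tens of thousands of copies or more. These are rough figures, but the gap is around eight cycles or more. Residual DNA might give a faint band after very long cycling, but erasing the contrast would take a largely failed digestion, which would also show in the mocks. The viral DNA carries no interferon sequence, so it adds no target.

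I also notice that oligo(dT) relies on a poly(A) tail, which interferon-α mRNA has and mature 18S rRNA lacks. In practice, 18S is so plentiful that incidental priming usually gives a band anyway. That makes it only a crude loading check, but it is adequate for a present-or-absent comparison.

I would expect a clear interferon-α band at 24 hours and little or nothing at 6 hours, which should resemble the mocks, with 18S visible throughout. Intensity may vary among donors. I would order the reagents as planned, inactivate the DNase before reverse transcription, start at about 30 cycles, and include a no-reverse-transcriptase tube to confirm that the band comes from RNA.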